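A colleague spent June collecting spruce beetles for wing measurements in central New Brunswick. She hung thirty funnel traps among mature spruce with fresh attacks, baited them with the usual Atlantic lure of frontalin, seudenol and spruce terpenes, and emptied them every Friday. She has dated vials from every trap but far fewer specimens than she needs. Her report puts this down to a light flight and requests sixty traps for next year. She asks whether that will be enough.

The bait contained frontalin and lacked MCOL, which makes it a poor match for what New Brunswick spruce beetles emit, despite its Atlantic label. Sparse vials therefore need not mean a light flight. Doubling the traps would roughly double her collection, while switching to MCOL, seudenol and spruce terpenes without frontalin could raise it fourfold or more.

I recommend keeping the thirty traps and arranging them in ten randomized blocks, at least 15 m between traps. Each block should hold her old lure, the locally matched blend, and the matched blend with frontalin added, with terpenes unchanged. The evidence is geographically narrow and does not show that frontalin repels, since pairing MCOL with seudenol could explain the benefit. This layout separates those possibilities.

She should model trap totals as Poisson counts with a random block effect, check dispersion, and apply a likelihood ratio test followed by Tukey comparisons. Any date with a lost vial comes out for that whole block. Before measuring wings, she should remove eastern larch beetles, and she should expect about three males per female.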